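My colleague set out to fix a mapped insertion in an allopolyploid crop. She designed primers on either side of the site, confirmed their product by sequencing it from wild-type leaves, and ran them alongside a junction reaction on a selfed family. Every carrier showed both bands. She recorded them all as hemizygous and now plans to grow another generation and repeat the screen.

Another generation could give the same gel, even from plants that are already fixed. Her validation used DNA in which a perfect target outcompetes related loci. A homozygote has no amplifiable target, which can leave the primers free to copy a homeolog of equal size.

She should first sequence the flanking band from the carriers themselves and compare it with an alignment of all the copies. Reads matching the target support her calls. Reads consistently carrying a homeolog's diagnostic bases identify probable homozygotes. She should then make primers with more 3' mismatches to that homeolog, check that only the suspected homozygotes lose the band, and keep one as a control.

If the reads are all on target, family size matters. The chance of no homozygotes among n carriers is (2/3)^n under disomic inheritance, so a dozen carriers make bad luck unlikely. She should then suspect the insertion, test both junctions, and prefer another event. A lethal deletion or rearrangement would be plausible, but these data would not establish it.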